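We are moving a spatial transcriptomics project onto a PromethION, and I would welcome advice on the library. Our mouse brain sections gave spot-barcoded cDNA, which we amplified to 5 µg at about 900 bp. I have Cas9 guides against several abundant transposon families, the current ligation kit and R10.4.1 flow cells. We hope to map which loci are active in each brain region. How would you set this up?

A larger flow cell won't rescue the standard phosphatase-only recipe, because the trouble starts in the tube. Your short molecules present a huge number of 3′ hydroxyls, and these appear to collect half-ligated adapters that can occupy a majority of pores.

Make those ends unligatable first. For each 2 µg, prepare 50 µL of transferase buffer containing 0.25 mM CoCl₂, 0.1 mM ddGTP and 20 U terminal transferase. Incubate at 37 °C for two hours, kill the enzyme at 75 °C for 20 minutes, and do a bead cleanup. The added nucleotide has no 3′ hydroxyl for ligase to use.

Next, dephosphorylate, inactivate the phosphatase and cleave with Cas9. Release the bound nuclease with a thermolabile protease for a severalfold gain in reads, and heat-inactivate again before tailing and adapter ligation.

The reasoning should carry over, but the procedure is untested on your newer chemistry. Load one library and follow its opening 30 minutes. Very few pores should report adapter. If many do, revisit the transferase reaction before using more sample.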